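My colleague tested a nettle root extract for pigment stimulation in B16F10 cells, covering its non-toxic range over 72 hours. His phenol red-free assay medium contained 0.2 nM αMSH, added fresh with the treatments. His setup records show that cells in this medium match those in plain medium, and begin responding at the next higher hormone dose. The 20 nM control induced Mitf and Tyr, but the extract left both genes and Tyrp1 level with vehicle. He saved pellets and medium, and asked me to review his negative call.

The natural first move is to check the positive control, compare extract with vehicle and accept the flat result. In this experiment, that is the right reading.

I would hesitate if the extract had been given in plain medium. B16F10 cells grown alone receive no keratinocyte signals, so a substance that strengthens those signals may have nothing to act on, however well the control performs. But his medium supplied 0.2 nM αMSH, just below the level at which his cells respond. The extract had a signal to strengthen, and the missing input cannot explain his result.

I recommend completing the report in the ordinary way.

1. Confirm that solvent was matched and the reference gene stayed steady, as for any expression assay.
2. Average technical replicates, then take target Ct minus reference Ct to get ΔCt for each independent culture.
3. Subtract the mean ΔCt of vehicle in the same assay medium, and convert the resulting ΔΔCt to fold change with 2^(−ΔΔCt).
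4. Compare doses with vehicle by ANOVA on ΔCt. Include confidence intervals so readers can see how large an effect could have escaped detection.
5. If the report is to cover pigment as well as transcripts, use the saved material. Read L-DOPA oxidation at 475 nm and cellular and secreted melanin at 405 nm, with extract blanks subtracted and values normalized to protein.
6. State the extract range, exposure time and medium composition beside the conclusion.

He can write that nettle root extract did not induce Mitf, Tyr or Tyrp1 at 72 hours in the presence of 0.2 nM αMSH. That statement applies to this cell line and these doses. Unless the saved samples disagree, he can set the extract aside without growing any further cultures.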